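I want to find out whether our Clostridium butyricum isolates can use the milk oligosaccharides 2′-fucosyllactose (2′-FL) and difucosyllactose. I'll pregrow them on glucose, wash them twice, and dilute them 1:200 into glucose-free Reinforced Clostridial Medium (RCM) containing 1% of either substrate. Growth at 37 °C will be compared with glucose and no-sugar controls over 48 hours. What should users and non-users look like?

Most people would ask about glucose carried over from the starter, but two washes and that dilution make it negligible. I would look instead at the assumption that an organism able to do something will do it in whichever conditions we happen to offer. Where only one set is offered, the outcomes carry unequal weight: a response is evidence of the ability, while silence may reflect either the organism or the conditions.

In your experiment, a curve clearly above the no-sugar control suggests use. A curve lying on top of it could belong to a non-user or to a user that RCM conceals, so you risk undercounting. Both could grow well on glucose, which bypasses the enzymes and transporters that oligosaccharides require.

Such concealment occurs in C. perfringens, which can appear indifferent to 2′-FL in RCM and nevertheless consume it in yeast-Casitone medium. The evidence extends only to that species and sugar, and the cause is unknown. I therefore can't promise that your isolates will behave similarly, or that yeast-Casitone will suit them best.

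To find out, run it in parallel with RCM, giving each its own no-sugar, glucose and uninoculated controls. Check every supernatant by thin-layer chromatography against the starting oligosaccharide, lactose and fucose, and measure acetate and butyrate. Substrate loss with extra growth or acid in either medium identifies a user. If an isolate leaves 2′-FL intact in both but carries a GH95 fucosidase, check for a secretion signal and for a fucosyllactose transporter, and move on to a third medium if you find either.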